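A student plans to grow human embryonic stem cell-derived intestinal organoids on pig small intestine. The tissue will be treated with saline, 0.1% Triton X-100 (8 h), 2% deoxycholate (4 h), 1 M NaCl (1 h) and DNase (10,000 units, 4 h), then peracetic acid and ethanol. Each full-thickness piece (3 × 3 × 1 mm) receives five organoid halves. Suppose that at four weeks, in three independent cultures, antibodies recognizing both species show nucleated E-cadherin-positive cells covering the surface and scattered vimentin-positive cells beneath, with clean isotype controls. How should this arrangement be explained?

The first thing to settle is whose cells these are, since your antibodies would stain pig epithelium and stroma as readily as human, and clean isotype controls say nothing about species. Could the pattern be left over from incomplete decellularization?

For that to be the explanation, pig cells would have to survive and regrow, or remain as a recognizable nucleated sheet for four weeks. They would first face twelve hours of detergents, including 2% deoxycholate, followed by strong salt, DNase, peracetic acid and ethanol. Survival in such thin tissue is very unlikely. Some DNA and insoluble vimentin could persist, particularly deep in the wall, but they would look like smears and fragments, and the odd remnant could not account for a population of intact cells. The surface epithelium is also the most exposed and most easily stripped layer, so it is the least plausible thing to remain. An unseeded piece or a human-specific nuclear stain would document origin, but the interpretation hardly hangs on it.

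You might also wonder whether the vimentin-positive cells are epithelial cells that have undergone a mesenchymal transition. These stains cannot exclude an occasional conversion, but there is no need to invoke one. Intestinal organoids made from embryonic stem cells normally contain mesenchyme alongside epithelium, so both populations are being seeded, and five halves provide plenty for a 9 mm² face.

I would read this as repopulation of the scaffold by the human organoids, with their two compartments keeping their usual relationship. Epithelial cells spread from the cut edges and join through E-cadherin into a sheet over the matrix, while the accompanying mesenchymal cells settle beneath and migrate into it as scattered individuals. That gives a rudimentary epithelium over stroma, although mature intestinal cell types and function would need their own evidence.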